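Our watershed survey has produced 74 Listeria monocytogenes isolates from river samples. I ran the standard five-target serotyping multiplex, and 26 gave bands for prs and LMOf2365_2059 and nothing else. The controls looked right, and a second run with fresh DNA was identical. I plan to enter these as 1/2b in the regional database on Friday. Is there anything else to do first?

Confirm those 26 before entering a serotype. The same bands arise in a 4b clone, ST782, that lacks LMOf2365_1900, and in 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both occur in surface water. Your second run could not expose them, because the bands accurately reflect the genes present.

Sequence the isolates and see which references of known serotype they cluster with by core-genome multilocus sequence typing, or test live cultures with full O and H antisera. Anything still unchecked on Friday should read "PCR profile IIb, serotype unconfirmed."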